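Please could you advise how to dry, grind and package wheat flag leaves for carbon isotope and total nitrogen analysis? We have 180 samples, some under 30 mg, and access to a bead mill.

Oven dry the leaves, mill each one whole in its own tube, and weigh the powder into tin capsules. One capsule normally gives both δ13C and total N, so 30 mg is plenty.

1. Dry the blades promptly in paper envelopes at 60 °C for 48 to 72 hours, then store over silica gel.
2. Snip each into 2 ml mill-rated tubes with two 3 to 5 mm steel beads. Keep tubes under a third full, splitting large leaves and recombining the powder.
3. Mill at 25 to 30 Hz for two minutes, repeating until floury. If fibres persist, redry or chill in liquid nitrogen, since prolonged milling can add plastic carbon.
4. Spin briefly before opening and store the powder in the same tube to limit losses. Clean tools and beads with ethanol between samples and let them dry.
5. Confirm the target weight with your lab, usually 2 to 4 mg, and weigh into 5 × 9 mm tins on a microbalance. Record exact weights, because %N depends on them.
6. Fold into tight balls and place in 96-well plates with a sample map, duplicating every tenth sample. Ship dry, stating that they are natural abundance samples if unlabelled.

Tape the lids down over clean card, as small capsules can jump wells in the post.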